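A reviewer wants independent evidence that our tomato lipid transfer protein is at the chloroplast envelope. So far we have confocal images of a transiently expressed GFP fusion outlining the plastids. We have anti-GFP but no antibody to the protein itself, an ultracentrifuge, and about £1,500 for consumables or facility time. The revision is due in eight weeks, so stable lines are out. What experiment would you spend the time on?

First check that the outline is GFP, because chloroplast autofluorescence can form a green rim at standard settings, even though chlorophyll emits mainly red. In week one, image untransformed cells at identical settings and spend about £300 on lifetime imaging, or failing that spectral unmixing. Compare the rim with known GFP (typically 2 to 3 ns) and the chloroplast interior (usually shorter). If it lacks GFP's signature, withdraw those images as envelope evidence, though a small pool remains possible.

If it passes, I'd fractionate chloroplasts from transiently expressing leaves and blot with anti-GFP. This tests envelope association independently of imaging, and can distinguish it from cytosol or ER wrapped around the plastids.

Harvest 30 to 50 g of N. benthamiana leaves two to three days after infiltration, following a night in the dark to reduce starch. Working cold, collect intact chloroplasts from a 40/80% Percoll interface, lyse them hypotonically, and spin through 0.3/0.6/0.93 M sucrose steps at about 70,000 g for an hour. Collect the yellowish envelope band at the 0.6/0.93 M interface, dilute it and pellet it.

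Blot total extract, chloroplasts, stroma, thylakoids and envelope. Spend roughly £1,100 on antibodies to Toc75 or Tic40 for envelope, Lhcb for thylakoids and BiP for ER, checking cross-reactivity first. Borrow plasma membrane and tonoplast markers too, since both membranes can contaminate envelopes. Ponceau-stained Rubisco covers stroma, and a free GFP preparation controls for carryover. You want full-length fusion enriched with the envelope marker while contaminants are depleted.

Order antibodies once the rim passes and practise on uninfiltrated leaves, leaving weeks three to six for three replicates. Envelope yields are low, so freeze aliquots of every step.

If yield defeats you, treat intact chloroplasts with thermolysin at 0.1 mg/ml for 30 minutes on ice, with and without detergent. Digestion without detergent supports outer surface exposure, whereas protection only places it further in. GFP resists proteases, so score loss of the full-length band.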